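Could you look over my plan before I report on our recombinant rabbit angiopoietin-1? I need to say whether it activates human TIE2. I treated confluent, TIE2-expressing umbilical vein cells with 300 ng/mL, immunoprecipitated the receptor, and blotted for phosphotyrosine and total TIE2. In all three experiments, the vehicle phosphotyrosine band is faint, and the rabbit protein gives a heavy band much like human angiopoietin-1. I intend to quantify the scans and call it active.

Your rabbit protein gives about as much signal as the positive control, so the blot can answer this question.

Blots become unreliable when a weak or poorly oligomerized angiopoietin activates only a little TIE2 at cell-cell junctions. Lysis mixes that pool with the remaining receptor, and the lane can resemble vehicle. Had yours looked that way, you would need to stain confluent cells and measure junctional phospho-TIE2 over total TIE2 before claiming a species barrier. Your response is plain even after averaging over the whole cell.

Go ahead with the densitometry. Choose unsaturated exposures, subtract local background, and divide each phosphotyrosine band by its total TIE2 band. Express that value relative to vehicle from the same experiment, then report the three fold changes and their spread beside those for human angiopoietin-1.

Provided the increase survives normalization, state that the rabbit protein activates human TIE2 in these cells at 300 ng/mL, and give the lot. Claiming equal potency would take a dose series, but calling it active requires no imaging.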